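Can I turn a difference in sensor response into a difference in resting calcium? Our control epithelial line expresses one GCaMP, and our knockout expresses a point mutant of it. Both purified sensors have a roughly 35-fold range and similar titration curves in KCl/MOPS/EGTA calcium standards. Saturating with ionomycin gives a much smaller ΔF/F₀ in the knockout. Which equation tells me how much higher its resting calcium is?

You cannot yet say that it is higher. Your standards omit magnesium, which at millimolar levels can increase a GCaMP's calcium-free fluorescence severalfold with no change at saturation. A point mutation can greatly alter this, so the two sensors could respond very differently at identical resting calcium.

Recalibrate equal concentrations of both at cytosolic pH, reading zero and saturating calcium with and without 1 mM free Mg²⁺, corrected for chelation. With magnesium present, determine R = Fsaturated/Fcalcium-free and titrate for Kd and the Hill coefficient n.

If A is your saturating ΔF/F₀, resting activation is θ = [R/(A + 1) − 1]/(R − 1), and resting calcium is c = Kd × [θ/(1 − θ)]^(1/n). An inflated R makes magnesium's contribution to the baseline look like calcium.

Repeat at 0.5 and 2 mM Mg²⁺ to see whether your conclusion survives. Absolute values will remain rough, and the effect is characterized for few variants, so confirm any difference by putting the same sensor in both lines.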